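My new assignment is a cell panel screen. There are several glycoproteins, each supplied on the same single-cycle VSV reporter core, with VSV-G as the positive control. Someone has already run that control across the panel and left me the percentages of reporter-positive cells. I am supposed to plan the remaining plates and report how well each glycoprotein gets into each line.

What does that pilot actually tell me? A positive means that VSV-G entered and the core ran. A negative could mean merely that this particular entry route is closed. I therefore cannot save plates by dropping those lines. Nor can I divide by the control: where its entry falls tenfold, my ratios would rise tenfold for no relevant reason.

So I need the full grid, with replicate, dose-matched envelope-free wells for each line. Reproducible signal above those wells qualifies a line, even when it comes from a test glycoprotein. Anything still blank throughout at 72 hours stays unresolved pending a separate entry assay.

For equal cell numbers and unsaturated doses, I will turn positive fractions into m = −ln(1 − p), subtract background m and divide by stock volume. Each stock gets a log10 ratio to its own value on a fixed susceptible line, or an upper bound if undetected.

That scoring is only a convention, and few resistant lines underpin the argument. I should budget for antibody blocking wherever just one envelope works.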